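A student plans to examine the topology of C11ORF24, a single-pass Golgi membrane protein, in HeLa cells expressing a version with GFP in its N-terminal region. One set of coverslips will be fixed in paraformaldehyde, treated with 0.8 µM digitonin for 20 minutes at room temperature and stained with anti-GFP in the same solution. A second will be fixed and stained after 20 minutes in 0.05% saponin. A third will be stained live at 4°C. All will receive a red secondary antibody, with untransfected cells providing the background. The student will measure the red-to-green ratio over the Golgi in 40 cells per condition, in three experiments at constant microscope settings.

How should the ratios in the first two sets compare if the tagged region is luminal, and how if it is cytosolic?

I picture the GFP after fixation: it is held in place and fluoresces on either side of the membrane, but gains a red signal only if antibodies can reach it. Digitonin preferentially opens the cholesterol-rich plasma membrane, whereas saponin also opens the Golgi.

Could a luminal tag become exposed while waiting in digitonin through the staining? Fixation and prolonged detergent exposure can cause some leakage, but erasing the contrast would require most Golgi membranes to open. At 0.8 µM, about 1 µg/ml, that seems unlikely.

I wonder more about the opposite problem, because this dose is low and a cytosolic tag in an unopened cell would look luminal. Fixation and continued exposure should help entry, but I would confirm it with an antibody to a cytosolic Golgi epitope such as GM130, raising the dose if that stays dark. Saponin permeabilisation can reverse, so I would also keep it in the antibody solutions.

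If the tag is luminal, I expect a background-corrected Golgi ratio near zero with digitonin and a much higher ratio with saponin. Any protein at the surface could add a little red in both sets, and would also stain on the live cells. If the tag is cytosolic, I expect high, broadly similar ratios in both fixed sets and no specific live staining. A low digitonin ratio with a high saponin ratio, in cells where the cytosolic marker stains, therefore places the tagged region in the lumen.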